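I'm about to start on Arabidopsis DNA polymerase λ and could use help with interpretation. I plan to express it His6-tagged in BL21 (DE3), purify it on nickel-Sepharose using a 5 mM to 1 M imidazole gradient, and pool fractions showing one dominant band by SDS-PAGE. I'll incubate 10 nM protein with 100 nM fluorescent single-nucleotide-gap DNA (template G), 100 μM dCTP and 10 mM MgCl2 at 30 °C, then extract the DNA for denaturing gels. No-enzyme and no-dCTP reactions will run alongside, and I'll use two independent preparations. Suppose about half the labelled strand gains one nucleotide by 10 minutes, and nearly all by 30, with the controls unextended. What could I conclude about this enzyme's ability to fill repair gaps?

Let's follow the enzyme. It folds in E. coli, binds nickel and elutes in imidazole, which we dilute or exchange away. It then meets a tenfold excess of DNA at 30 °C with plentiful magnesium and dCTP. Does it stay active? Each molecule must, on average, bind, insert and release about five times in ten minutes, and extension continues afterwards, so inactivation isn't undermining our reading.

Could a host polymerase have travelled with it? Our controls wouldn't exclude that, and both preparations could share it. But with only dCTP available, a contaminant must also release each product before filling another gap. At roughly 0.1 to 1 turnover per second, we would need about 0.1 to 1 nM, or 1 to 10% of our protein. That is a lot for a scarce, untagged enzyme after gradient purification of an overexpressed protein, so it is unlikely. An active-site aspartate mutant would confirm the attribution.

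We can reasonably conclude that Arabidopsis polymerase λ fills a single-nucleotide gap by inserting C opposite G in vitro, with multiple turnovers averaging roughly 0.5 per minute over the first ten minutes. That supports a gap-filling role in repair, while fidelity, longer gaps and its contribution in plants need separate experiments.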